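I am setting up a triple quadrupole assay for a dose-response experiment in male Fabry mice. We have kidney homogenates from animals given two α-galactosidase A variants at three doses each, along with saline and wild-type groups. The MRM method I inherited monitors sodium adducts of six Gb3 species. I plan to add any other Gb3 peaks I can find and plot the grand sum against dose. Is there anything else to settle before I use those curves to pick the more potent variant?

**Accepted answer**

Organize your transitions by hydroxylation, and draw the deciding curve from non-hydroxylated Gb3 alone. Mouse kidney species carrying one or two extra ceramide hydroxyls hardly move with infused enzyme. Expect a grand sum to level off at very roughly half of saline, with the two curves squeezed together. That floor belongs to the tissue, so it appears on any instrument.

1. Build transitions for acyl chains from about C16 to C26, including unsaturated ones. For each, add precursors 15.9949 and 31.9898 Da heavier. Shift the product ion too whenever it retains the extra oxygen.
2. Check your adducts. The potassium adduct of an ordinary species lies only 0.021 Da from the sodium adduct of its hydroxylated counterpart, and a quadrupole cannot resolve them. The potassium adduct will coelute with the ordinary species, so inspect retention times and confirm doubtful peaks at high resolution.
3. Run pools from saline and treated kidneys, then freeze the panel and its class assignments before looking at group results.
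4. Convert areas to amounts with the internal standard, correct for protein, and calculate zero-, one- and two-hydroxyl subtotals for each mouse.
5. At each dose, compare variants by the ratio of geometric means of the zero-hydroxyl subtotal, with a confidence interval. Doses at which both reach wild-type levels cannot rank them, so look lower.
6. Plot 100 × treated/saline for all three classes and the total. The hydroxylated curves show substrate that the kidney still holds.

The supporting evidence is modest, and sharper ranking is a mathematical expectation that has yet to be demonstrated. See whether your hydroxylated curves really are flat, and whether sorting by chain length or double bonds explains the response any better. If a variant does lower them, report it. Also avoid blaming a plateau on delivery alone, since poor hydrolysis of these species could produce one too.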